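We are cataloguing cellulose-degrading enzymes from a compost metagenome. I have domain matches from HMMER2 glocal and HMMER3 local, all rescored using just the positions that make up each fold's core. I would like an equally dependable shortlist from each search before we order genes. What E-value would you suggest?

Most people would try 0.1 for both, but that is too lenient, especially for HMMER3, whose reported false matches look stronger after core rescoring. Instead, put proteins of known superfamily through both pipelines. For each program, plot the fraction of reported wrong-superfamily hits passing against the core E-value cutoff, and read off the cutoff at your target, say 1%. HMMER3 will probably need one about 100 to 1,000 times stricter. Evidence for that gap is limited, so confirm both cutoffs on held-out superfamilies before ordering.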